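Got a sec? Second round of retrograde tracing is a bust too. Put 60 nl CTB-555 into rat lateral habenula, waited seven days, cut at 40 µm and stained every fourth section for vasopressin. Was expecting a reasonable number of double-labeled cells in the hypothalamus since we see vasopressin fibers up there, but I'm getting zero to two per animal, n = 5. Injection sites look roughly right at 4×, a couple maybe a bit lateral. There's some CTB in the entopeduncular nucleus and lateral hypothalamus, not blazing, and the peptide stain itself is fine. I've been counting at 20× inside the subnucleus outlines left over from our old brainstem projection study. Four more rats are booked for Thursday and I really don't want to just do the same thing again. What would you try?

I'd rescan your existing slides without those outlines before Thursday. They were drawn for brainstem-projecting cells, which are largely parvocellular, so they may exclude the vasopressin neurons you want. Search the whole paraventricular, supraoptic, suprachiasmatic and accessory nuclei. Don't skip the paraventricular magnocellular division, because cells with an axon heading for the pituitary can also send a collateral to the lateral habenula, apparently along the stria medullaris. How many do so is uncertain, so check the large somata for CTB granules at 40× or higher. Include the bed nucleus of the stria terminalis and medial amygdala, the classic proposed sources of habenular vasopressin. Those cells stain poorly without colchicine, so look for CTB alone too.

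Next, check the injections at higher power against a counterstain. A good lateral habenula hit should label the entopeduncular nucleus and lateral hypothalamus strongly, so yours may be weak. The vasopressin fibers also lie medially, where a lateral deposit would miss them. Run anti-CTB on a spare series, since it often reveals cells that native fluorescence misses.

If those steps recover double-labeled cells, keep the surgery as it is. If the deposits miss the vasopressin field, move medially by the measured error, probably 0.1 to 0.2 mm, inject slowly and wait ten minutes before withdrawing. Watch for leakage into the third ventricle.

If CTB cells turn up in the bed nucleus or amygdala, use vasopressin mRNA in situ hybridization next, preferably in intact adult males because expression there depends on gonadal steroids. If you can't check the slides by Thursday, postpone the rats.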